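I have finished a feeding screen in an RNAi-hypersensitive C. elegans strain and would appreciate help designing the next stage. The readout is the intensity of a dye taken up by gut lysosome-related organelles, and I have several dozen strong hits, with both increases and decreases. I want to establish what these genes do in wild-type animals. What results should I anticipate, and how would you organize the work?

Anticipate many smaller effects and a handful that point the other way, possibly strongly. Weaker knockdown and the selection of extreme hits explain shrinkage, but that reasoning permits sign changes only near zero. The most important decision is to treat reversals as an expected class from the outset. Allow for roughly one hit in twenty or more, although the evidence is thin and your own retest must establish the rate.

1. Grow both strains side by side and score them at the same developmental stage. Use two-sided tests, and keep clones that contradict the screen.
2. Include empty vector, plus pgp-2 and glo-3 knockdowns. These genes are needed to build the organelles, so their knockdown should reduce staining in either background.
3. Compute effect = log2(knockdown signal / empty-vector signal of the same strain). Plot wild type against the hypersensitive strain, drawing the identity line and both zero axes. Examine the upper-left and lower-right quadrants even if the correlation is good.
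4. Sort hits into retained, weakened, unresolved and reversed groups. A hit is reversed when one strain's confidence interval is wholly above zero and the other's is wholly below. Confirm it independently to guard against batch effects.
5. Review images of reversed hits for arrest, small bodies or damaged intestines. Severe depletion could change dye uptake simply by making animals sick.
6. Feed the hypersensitive strain a series of RNAi cultures diluted with empty-vector bacteria. If milder knockdown gives the wild-type direction, partial and severe depletion probably have opposite outcomes. If it does not, compare gut-restricted and neuronal knockdown, since enhanced RNAi reaches tissues where a gene might play an opposing role. Do not exempt gut-specific genes from follow-up, because they can reverse too.
7. Check a mutant allele or tissue-specific rescue before calling any reversed gene a positive or negative regulator.

These are reasoned checks and have not been validated as a protocol. Neither mechanism is established, and the sensitizing mutation's own physiology may also contribute.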